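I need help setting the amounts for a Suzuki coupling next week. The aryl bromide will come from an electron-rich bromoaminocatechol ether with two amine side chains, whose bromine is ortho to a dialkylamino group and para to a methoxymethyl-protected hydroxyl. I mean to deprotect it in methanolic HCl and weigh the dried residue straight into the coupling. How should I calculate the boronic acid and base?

Treating that residue as pure would overstate your aryl bromide. Methanolic HCl turns some of this compound into the debrominated phenol and some into the chloride, whose NMR splitting matches the bromide's.

Deprotect with HBr instead. Slowly add 4 equivalents of acetyl bromide to the substrate in methanol at −60 °C, stir cold for 30 minutes and at room temperature for 12 hours, then evaporate. This gives the trihydrobromide, about 95% pure or better.

Confirm the salt by elemental analysis, calculate the boronic acid from its moles, and add three extra equivalents of base to neutralize it.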